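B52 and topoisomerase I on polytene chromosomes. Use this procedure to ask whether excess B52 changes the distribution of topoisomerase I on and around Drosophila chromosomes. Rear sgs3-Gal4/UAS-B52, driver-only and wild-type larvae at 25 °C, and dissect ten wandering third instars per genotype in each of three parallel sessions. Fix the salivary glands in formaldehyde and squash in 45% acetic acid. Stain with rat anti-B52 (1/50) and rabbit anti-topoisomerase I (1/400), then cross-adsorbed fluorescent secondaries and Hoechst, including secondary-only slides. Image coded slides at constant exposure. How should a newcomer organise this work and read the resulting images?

Your images will report antibody-accessible topoisomerase I that survives fixation and squashing. Acetic acid can extract proteins, but prior formaldehyde crosslinking limits this, and all genotypes receive the same treatment. To mimic a B52 effect, displacement would have to follow genotype across three sessions. Variation between slides is much likelier.

Very bright B52 staining could also bleed into the topoisomerase channel and imitate recruitment. Secondary-only slides cannot show this, but well-separated fluorophores make it minor, and one overexpressing gland stained without anti-topoisomerase I will check it.

The procedure should therefore answer your question. Practise until you get flat, clearly banded spreads, then interleave genotypes and keep fixation times identical. Set exposures so that the brightest samples do not saturate, and confirm that B52 is elevated. Use Hoechst to locate the arms, then score topoisomerase I at bands, puffs and the DNA-poor nucleolus, summarising by larva. Compare equivalent sites, since altered puffing can itself change brightness. If excess B52 has no effect, all three genotypes will show similar patterns and a similar balance of chromosomal and nucleolar signal. A consistent departure from both controls indicates redistribution, although it does not establish direct binding to B52.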